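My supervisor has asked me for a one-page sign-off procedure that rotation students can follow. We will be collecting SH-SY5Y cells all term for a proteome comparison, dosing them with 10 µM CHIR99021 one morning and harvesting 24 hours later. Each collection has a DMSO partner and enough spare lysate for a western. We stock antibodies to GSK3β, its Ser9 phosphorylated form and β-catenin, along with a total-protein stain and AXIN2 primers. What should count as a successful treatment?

First I'll write this into the procedure: "Total GSK3β may be lower after treatment. Never use it to judge loading." Students will expect an inhibitor to leave its target's abundance alone, but this exposure can reduce the protein in SH-SY5Y cells, and they could throw away good collections.

Next comes the arithmetic. They will normalize each of the three bands to the lane's total-protein stain, then divide the treated value by its DMSO partner's. Sign-off needs similar loading and increased β-catenin. If everything is faint, they should investigate loading, transfer or degradation.

Phospho-Ser9 goes in the log without affecting sign-off, because inhibition doesn't depend on it. Anyone quoting phospho/total must quote both parts, since an unchanged phospho band over a diminished total looks like a gain.

I still need a threshold. I'll run several independent pilots, confirm AXIN2 induction, and put the β-catenin cutoff outside the spread of DMSO replicates. Then I'll verify that those pilots pass and DMSO-only pairings fail. I have no dependable figure for the GSK3β decline, so it becomes supporting evidence only if it repeats in our hands.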